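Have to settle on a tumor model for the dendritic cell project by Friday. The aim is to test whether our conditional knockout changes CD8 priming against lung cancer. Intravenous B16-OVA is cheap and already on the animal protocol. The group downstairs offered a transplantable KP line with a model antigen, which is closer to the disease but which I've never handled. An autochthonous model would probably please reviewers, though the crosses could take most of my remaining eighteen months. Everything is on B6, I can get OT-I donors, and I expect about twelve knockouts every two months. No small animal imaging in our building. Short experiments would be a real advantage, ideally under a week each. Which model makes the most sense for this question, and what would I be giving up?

I'd take the transplantable KP line, provided it's B6 and its antigen includes SIINFEKL. It's lung adenocarcinoma, handles much like B16, and needs no crosses. Start the protocol amendment now.

Pilot roughly 100,000 to 500,000 cells intravenously in wild types, checking burden by histology. At about day 7, transfer 500,000 dye-labeled, congenic OT-I cells and harvest mediastinal nodes three days later for division, CD25, granzyme B and restimulated IFNγ. Each cohort gives you two experiments of six knockouts plus littermate controls.

You give up natural tumor initiation and slow immune editing, and the whole experiment takes about ten days, although the priming assay takes three. Keep day 1 transfer as a positive control only, since injection debris probably inflates priming. Established B16 nodules can drive division with little IFNγ, which could hide a knockout defect. Models vary, so pilot both timings in KP.

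Use B16-OVA to practice meanwhile, or as the fallback if KP is rejected, accepting that it models melanoma metastasis. I'd skip the autochthonous crosses.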